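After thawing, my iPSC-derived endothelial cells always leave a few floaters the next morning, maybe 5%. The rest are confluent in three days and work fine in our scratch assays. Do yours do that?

I don't have cultures of my own, but about 5% floaters the morning after a thaw is normal, and a good recovery for iPSC-derived endothelial cells. Freezing always damages a few cells, and some of those take until the next day to die and detach. Since yours reach confluence in three days and perform well in scratch assays, I wouldn't change anything.

Just remove the floaters with a change of warm medium that morning and carry on. If you'd like a benchmark for future lots, take a quick photo after that feed and note the days to confluence. It would only be worth investigating if the losses rose sharply or the cells started taking noticeably longer to fill the dish.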